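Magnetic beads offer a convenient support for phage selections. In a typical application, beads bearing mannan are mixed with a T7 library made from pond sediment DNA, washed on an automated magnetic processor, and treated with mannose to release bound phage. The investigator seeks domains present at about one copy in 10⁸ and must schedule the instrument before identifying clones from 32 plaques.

Carbohydrate binders may gain only 10- to 15-fold per round, including amplification, and beads should not be assumed to do better. Three rounds would leave such rare clones far below what 32 plaques can reveal. Calculate rounds as log(target odds / starting odds) / log(E), where E is that gain and odds are f/(1−f) for clone fraction f. Reaching 10% here requires six or seven rounds, so book eight. The gain is a tentative estimate from coated wells. Check it on beads by following a known binder, diluted into insertless phage, with plaque PCR.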